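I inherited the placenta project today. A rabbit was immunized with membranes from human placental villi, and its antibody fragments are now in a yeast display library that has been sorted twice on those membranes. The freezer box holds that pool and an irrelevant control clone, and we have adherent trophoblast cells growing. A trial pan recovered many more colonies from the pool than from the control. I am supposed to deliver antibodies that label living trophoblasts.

What did the rabbit actually see? Villi contain basement membrane and stroma, and fractionation may have left plenty behind. Sorting on the same material would have kept the matrix binders. My trophoblasts deposit matrix as well, so that encouraging trial could be mostly those clones. The control binds neither target and cannot tell me.

A collagen plate would be easy, but it would miss clones against laminin and most other components. I need the trophoblasts' own matrix, and I need it in every round from the first, before those clones crowd out the ones I want.

That means starting plates this week. At 90% confluence I'll add 500 kDa dextran sulfate for 4–6 days. Recipes range from 5% to far less, so I'll check tolerance. I'll remove the cells with a short exposure to 0.5% Triton X-100 and 20 mM ammonium hydroxide, rinse well, and stain a spare well for matrix. Trypsin is out because it would digest my antigens.

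On panning days, everything stays at 4°C in PBS with 1% BSA. I'll block the matrix and a normal confluent plate for 30 minutes. Each six-well matrix well gets 8 × 10⁶ induced yeast, with enough wells for tenfold coverage. After two hours of gentle rocking, the free yeast and two washes go straight onto the cells. I'll rock two more hours, wash three times, scrape into SD-CAA, plate dilutions, and grow the remainder. The matrix wells get scraped just for counts.

I'll log recovered over applied for each surface, then divide the cell value by the matrix value. Below one, matrix binding dominates. Once it is well above one, with cell recovery clearly above the control, I'll try single clones on both surfaces, followed by soluble protein on live cells and placental sections.

I know of little evidence on how much subtraction itself contributes, so I'll carry one unsubtracted arm to see.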